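A strong change in one part of a sample fades when it is added to parts that stay still or move the other way. In bacterial biofilm assays, oxygen-free respiration can thicken the film on a well's floor, but dissolving its stain together with a heavy surface ring can leave the total almost unchanged.

In mouse choice experiments, the sign can even flip. Engaged animals tend to change sides after errors, but bouts of stubbornly choosing one side contribute so many mistakes that the overall analysis indicates repetition.

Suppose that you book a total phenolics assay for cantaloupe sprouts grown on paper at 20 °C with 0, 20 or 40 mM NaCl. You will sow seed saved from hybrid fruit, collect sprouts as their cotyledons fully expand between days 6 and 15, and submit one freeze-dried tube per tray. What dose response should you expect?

Your measurement sums across both individuals and compounds, giving differences two chances to cancel. Fast and slow sprouts are your floor and ring, while compounds moving oppositely subtract like the two mouse states. Late melon sprouts can be much richer in hydroxycinnamic acids yet poorer in hydroxybenzoic acids and flavonoids. The curve may well look shallow, even if particular compounds respond strongly in one group.

Sprouts ready a week apart can differ more than your doses do, and react differently to them. Please pick daily into predefined early and late windows, and send us about 0.1 g of dry tissue per cohort per tray, with total cohort weights. Request individual compounds, then fit dose, cohort and their interaction, with tray as a random effect.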